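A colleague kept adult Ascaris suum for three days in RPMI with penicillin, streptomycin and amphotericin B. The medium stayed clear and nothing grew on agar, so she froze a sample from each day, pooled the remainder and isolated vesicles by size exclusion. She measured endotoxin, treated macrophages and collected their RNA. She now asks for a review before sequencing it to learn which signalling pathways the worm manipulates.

Hold the sequencing and run mycoplasma PCR on the three frozen samples. Until then, the preparation's mycoplasma status is unknown.

These bacteria can arrive with gut worms and survive all three of her drugs. They seldom cloud medium or grow on ordinary agar, and they have no lipopolysaccharide for an endotoxin assay to find. They can also elute with vesicles and activate TLR2, so a pathway credited to the worm could be a response to bacteria. Nobody can say how large that distortion would be, and another purification step is no dependable remedy.

If any sample is positive, the whole pool is compromised and she should start again. Fresh worms need 10 µg/mL ciprofloxacin alongside the other drugs through four 15-minute and three one-hour washes. Every daily medium change then needs 5 µg/mL. She should pool a harvest only after it passes both PCR and plating.

Support for ciprofloxacin is limited, and its effects on vesicles are unsettled. Parallel cultures without it would let her check contamination, motility and vesicle activity.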